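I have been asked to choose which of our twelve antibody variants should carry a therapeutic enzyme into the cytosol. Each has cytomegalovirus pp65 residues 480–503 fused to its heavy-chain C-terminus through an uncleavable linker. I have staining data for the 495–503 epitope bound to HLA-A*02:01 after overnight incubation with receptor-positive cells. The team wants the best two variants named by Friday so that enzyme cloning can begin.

I should remake the reporters with about pp65 480–516 before ranking anything. Residue 503 is the epitope's C-terminal anchor, and a fusion that stops there can load surface MHC-I from the medium, even with an uncleavable linker. That background could be most of our staining, so the brightest variant might deliver very little enzyme. A native tail blocks outside loading and makes presentation depend on a proteasomal cut in the cytosol.

First, I will keep the 15 native upstream residues, since a bare epitope on a glycine-serine linker may not be presented. Then I will try downstream tails of 7, 13 and 16 residues on one active carrier, expecting the longer two to do best. Adding just one to six would stop surface loading but lose the real signal too, probably because such stubs are removed poorly.

Next, I will incubate cells with each fusion for 3 hours at 4 °C and, separately, for 18 hours at 37 °C, starting near 4 µM for staining or 0.2–1 µM for T cell assays. I want the strongest construct that is positive warm and negative cold.

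Then I need to confirm the route. An escape-deficient carrier should give background, as should the active fusion on receptor-negative cells bearing HLA-A*02:01. Knocking out the peptide transporter TAP should cut presentation substantially. Inhibiting the proteasome, ERAP1 or ER-to-Golgi transport should nearly abolish T cell activation while sparing the response to pulsed minimal peptide. Partial inhibition would suggest mixed routes. I will read interferon-gamma, because drug toxicity confounds killing.

Could I just run those controls on the existing panel? They would expose the background, but they would not remove it. The tail lengths rest on one epitope and one antibody platform, so my small screen is worth the time. On Friday I will propose rebuilding all twelve with the winning tail and choosing from those.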